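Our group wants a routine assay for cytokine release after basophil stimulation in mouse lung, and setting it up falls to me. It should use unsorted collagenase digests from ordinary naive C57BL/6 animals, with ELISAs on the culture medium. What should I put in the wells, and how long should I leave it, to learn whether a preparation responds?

I can't treat basophil activators as interchangeable here. At 1 µg/mL, MAR-1 brings out IL-4, oncostatin M and LIF, while Ba13 gives no more than controls and could have me discarding a good preparation. Three hours suits all three cytokines, whereas a full day raises background and loses the LIF difference. Because results aren't uniform across labs, I'll run both antibodies against their isotypes on one of our digests during setup. Our default will be 1 µg/mL MAR-1 for 3 hours, with isotype wells alongside.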